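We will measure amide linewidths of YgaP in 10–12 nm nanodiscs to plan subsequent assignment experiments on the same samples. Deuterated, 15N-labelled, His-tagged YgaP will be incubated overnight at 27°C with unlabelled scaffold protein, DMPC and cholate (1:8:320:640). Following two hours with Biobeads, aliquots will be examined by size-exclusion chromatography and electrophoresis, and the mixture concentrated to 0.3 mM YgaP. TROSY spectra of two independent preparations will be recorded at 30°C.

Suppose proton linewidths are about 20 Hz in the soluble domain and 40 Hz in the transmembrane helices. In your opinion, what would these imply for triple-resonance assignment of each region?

The notable detail is the eightfold excess of scaffold protein, with no step to remove empty discs. At two scaffolds per disc, 0.3 mM YgaP comes with about 1.2 mM discs, most of them empty, and roughly 120 mg/ml of scaffold and lipid. This will raise viscosity and probably broaden the lines somewhat. It would matter if the aim were to infer intrinsic dynamics. Here, however, assignment will use the same samples, so the measured widths are exactly the ones to plan around.

Taking the widths as mainly relaxation, 20 Hz corresponds to a proton T2 of about 16 ms, and 40 Hz to about 8 ms. Over roughly 11 ms of proton transfer delays, about half and a quarter of the signal would survive, respectively. The broader peaks also lose height, and slow tumbling adds losses during the longer nitrogen–carbon transfers.

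The soluble domain should therefore be assignable with TROSY versions of HNCO, HNCA, HN(CO)CA and HNCACB, once carbon-13 is included in the labelling, which those experiments require.

The transmembrane helices will be considerably harder. HNCO and HNCA should give useful signals with long acquisitions, but HNCACB and HN(CA)CO are likely to be patchy, and the narrow shift dispersion of helices will add ambiguity. I would plan for near-complete assignment of the soluble domain and partial assignment of the helices, extended by sequential amide NOEs and selective labelling.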